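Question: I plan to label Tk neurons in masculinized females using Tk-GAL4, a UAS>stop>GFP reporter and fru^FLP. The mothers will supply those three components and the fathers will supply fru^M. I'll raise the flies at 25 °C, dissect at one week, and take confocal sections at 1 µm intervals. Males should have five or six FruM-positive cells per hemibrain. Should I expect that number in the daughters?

Best answer: One of your labeling tools sits inside the gene whose effect you are measuring. A knock-in is also an allele of its host gene, so it can change the thing it reports. Nor can you predict the outcome just by adding up productive copies, because different allele pairs with the same total need not behave alike.

Written out, your daughters are fru^M/fru^FLP. For these neurons, the allele opposite fru^M is known to matter. Females with the fru^4-40 deficiency there reach the male count, whereas those with a wild-type allele fall short, although each has one FruM-producing copy. That difference is unexplained. Since fru^FLP is hypomorphic, it is equivalent to neither partner, and I wouldn't promise you any particular number. A low count could easily be misread as evidence that FruM needs help from doublesex.

For a genotype in which five or six is a justified expectation, use fru^M/fru^4-40 and move the recombinase out of the locus. The brain-restricted Otd-nls:FLPo is suitable. Build the deficiency into the maternal stock, by recombination if your transgenes are on the third chromosome. Because the label will no longer select for fru expression, identify cells by their projections and FruM staining, and record faint ones too. Then compare the females with +/+, +/fru^4-40 and fru^M/fru^4-40 males labeled in exactly the same way.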